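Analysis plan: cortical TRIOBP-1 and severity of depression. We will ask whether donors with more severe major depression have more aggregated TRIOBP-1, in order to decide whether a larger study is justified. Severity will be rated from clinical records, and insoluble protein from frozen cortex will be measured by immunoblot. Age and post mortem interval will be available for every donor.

The choice of pellet could determine the sign of the association. In at least some cortex from depressed donors, mild pellets hold roughly half the control amount of this actin-binding protein, whereas stringent pellets contain it much more often than those of controls. Our outcome will therefore be the stringent band, which probably represents aggregate, although another detergent-resistant form is possible.

We will first validate the procedure below on tissue containing aggregated DISC1, blotting input and pellet. It passes if actin becomes undetectable and DISC1 remains. We will try stronger washes for residual actin and weaker ones for lost DISC1, and change to imaging if neither succeeds.

Extraction and washing will take place at 0–4 °C in 50 mM HEPES pH 7.5. Tissue will be homogenised at 10% (w/v) with 250 mM sucrose, 5 mM MgCl2, 100 mM potassium acetate, 2 mM PMSF and protease inhibitors. After addition of Triton X-100 to 0.5%, it will be spun at 20,000 × g for 20 minutes, resuspended in that buffer and spun again. All further spins will last 45 minutes at 130,000 × g.

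Pellets will receive two washes in 1.6 M sucrose, 100 mM potassium acetate, 1 mM PMSF and 0.5% Triton, followed by 16 hours of rotation in 1 M NaCl, 20 mM MgCl2, 30 mM CaCl2, protease inhibitors and 40 units/mL DNase I. After spinning, one DNase-free wash and two 0.5% sarkosyl washes, they will be dissolved in 10 mM Tris, 0.5 M triethylammonium bicarbonate, 8 M urea and 1% SDS.

Each pellet will be blotted beside its homogenate and scored blind as detected or undetected, since faint bands may defeat densitometry and absence cannot exclude aggregation. Logistic regression will relate detection to severity, adjusting for age and post mortem interval. We will base the decision to expand on that odds ratio and its confidence interval.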